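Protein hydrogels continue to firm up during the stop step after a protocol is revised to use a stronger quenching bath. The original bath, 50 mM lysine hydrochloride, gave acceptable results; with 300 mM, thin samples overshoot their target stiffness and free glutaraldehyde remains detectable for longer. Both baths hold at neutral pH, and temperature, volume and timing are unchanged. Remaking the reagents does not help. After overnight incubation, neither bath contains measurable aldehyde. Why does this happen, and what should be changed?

My best bet is that the extra salt is slowing the quench. Each mole of lysine hydrochloride brings a mole of chloride, and the slowdown can outweigh the extra amine, leaving glutaraldehyde longer to cross-link protein. Both baths finish eventually, so overnight tests hide the difference. The salt effect is not firmly established, so check it in your gels.

Return to 50 mM, rinse the gels in cold buffer first, and use two or three bath changes for extra capacity. Another option is 100 mM glycine at pH 7.5 to 8, which adds little salt. Neutralising free-base lysine with HCl just puts the chloride back.

To separate the causes, compare both lysine baths with 300 mM glycine and with 50 mM lysine hydrochloride plus 250 mM NaCl. Assay aldehyde every five minutes for half an hour, and weigh the gels before and after.

- If aldehyde also lingers in the salted bath, salt is contributing. Try 20 to 200 mM lysine and choose whichever clears aldehyde fastest.
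- If only 300 mM lysine overshoots, suspect lysine itself. Unlike glycine, it has two amino groups and can form bridges, and its early adducts can release aldehyde.
- If the salted bath also overshoots and the gels lose mass, shrinkage is stiffening them and perhaps slowing washout. Keep the salt low, and measure stiffness after equilibration in a common buffer.

Also check your assay with aldehyde spikes in each bath, since it may count reversibly bound aldehyde as free. If stiffness still drifts, shorten the cross-linking step and wash more thoroughly.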